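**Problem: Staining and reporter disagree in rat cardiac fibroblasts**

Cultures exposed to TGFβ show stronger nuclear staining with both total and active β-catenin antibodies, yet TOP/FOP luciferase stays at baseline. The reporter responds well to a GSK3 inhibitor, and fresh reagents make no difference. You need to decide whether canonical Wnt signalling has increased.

**Likely cause:** TGFβ can enlarge the whole β-catenin pool, including nuclear and dephosphorylated protein, without driving Wnt transcription.

**Action:** In each cell, divide mean nuclear by mean cytoplasmic intensity after subtracting each compartment's secondary-only background. Compare with vehicle by experiment. A positive control such as APC knockdown should increase this ratio. If both compartments brighten and the ratio holds or dips, record accumulation without nuclear enrichment.

**Verify:** Reports are mixed and cardiac cells may behave differently, so measure AXIN2 under identical serum conditions.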